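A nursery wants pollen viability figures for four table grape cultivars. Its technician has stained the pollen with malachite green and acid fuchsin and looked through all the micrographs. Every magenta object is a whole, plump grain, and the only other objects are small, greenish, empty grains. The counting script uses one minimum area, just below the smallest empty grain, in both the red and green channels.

A hasty count could overstate viability by dropping the small empty grains, but this minimum keeps them. With V viable and A aborted grains, red counts V + A. Green counts V + B, where B represents small fuchsin-stained blobs, probably escaped cytoplasm, found in some cultivars. When present, they inflate the ratio and call for a higher minimum in green.

Here every magenta object is a whole grain, so B = 0 and green / red = V / (V + A). Keep the shared minimum, sum each sample's counts, and report 100 × green / red.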